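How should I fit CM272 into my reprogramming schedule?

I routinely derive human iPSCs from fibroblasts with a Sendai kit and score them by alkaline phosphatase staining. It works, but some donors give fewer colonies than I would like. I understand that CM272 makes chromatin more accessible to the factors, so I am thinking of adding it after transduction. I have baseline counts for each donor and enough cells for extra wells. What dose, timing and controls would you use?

Settle the vector first: keep Sendai and leave out CM272, or keep CM272 and leave Sendai. Adding it after Sendai transduction can take your yield to nothing.

The likely reason is that the compound activates type I interferon response genes, while Sendai depends on continued RNA replication to make the factors. CM272 only assists those factors. Once their supply stops, it has nothing to assist, and extra wells just repeat the failure.

1. Pick your route. For CM272 without integration, use episomal plasmids. If integration is acceptable, use inducible lentivirus, where the drug roughly triples yield without raising transgene expression. The episomal gain is similar.

2. Titrate from 200 nM for 48 hours. You want less H3K9me2 relative to total H3, with normal proliferation. There is little headroom, as around 300 nM can cut growth by about half.

3. Time it to the vector. With plasmids, treat after transfection. With lentivirus, use the 48 hours directly before doxycycline. Leave no gap, because the mark returns within two days of withdrawal.

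4. Score around day 30. Divide colonies by cells seeded and compare with vehicle for the same donor and vector. Colonies should be more numerous but will not come sooner.

5. Before trying the drug with any RNA vector, measure OAS1, MX1 and MX2 in treated cells. If they rise, base production entirely on your untreated counts and limit the combination to about three wells per arm.

6. In that pilot, measure vector RNA and viability over the first week. Declining RNA in healthy cells suggests antiviral restriction rather than toxicity.

The pilot is informative because the Sendai warning rests on little evidence and its mechanism has not been demonstrated. Don't count on treating first and washing out, though. That schedule is untested, and the antiviral genes are already on after 48 hours of exposure.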